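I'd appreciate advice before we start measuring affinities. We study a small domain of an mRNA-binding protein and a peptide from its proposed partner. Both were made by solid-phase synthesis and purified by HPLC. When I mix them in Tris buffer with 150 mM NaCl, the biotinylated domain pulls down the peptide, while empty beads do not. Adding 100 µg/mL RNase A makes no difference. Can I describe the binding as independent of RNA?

Yes, you can. RNase resistance is ambiguous in cell lysates, where tightly packed mRNA-protein particles may shelter an RNA bridge until high salt opens them. Your two components were chemically synthesized and mixed in defined buffer, so there is no RNA to shelter, and digesting at higher salt would add nothing.

Report that these fragments bind without RNA, and proceed to the affinity measurements in your present buffer. Titrate the peptide against a fixed amount of domain, subtract the empty-bead background and fit the binding curve as usual.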